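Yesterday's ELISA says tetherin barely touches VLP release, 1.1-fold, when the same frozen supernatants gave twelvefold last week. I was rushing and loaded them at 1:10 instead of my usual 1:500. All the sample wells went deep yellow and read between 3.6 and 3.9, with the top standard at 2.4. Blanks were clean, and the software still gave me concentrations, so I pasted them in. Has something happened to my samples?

Your samples are almost certainly fine. The plate was saturated. At 1:10 you loaded fifty times more than usual, and readings of 3.6 to 3.9 are well above your top standard and near the reader's ceiling. Both conditions maxed out, so the ratio collapsed to about one. The software extrapolated beyond the curve, which makes those concentrations meaningless. Take them out of your spreadsheet and mark the run as above range. Diluting the stopped wells won't rescue it, because the capture antibody was probably saturated too.

Rerun at your usual 1:500, in duplicate, with a fresh standard curve. If you have the wells, add 1:250 and 1:1,000 so that both the high and low samples have at least two points on the curve. Thaw on ice, mix well, and do the usual detergent lysis before diluting. Make the 1:500 in two steps, such as 10 µL into 190 µL and then 20 µL of that into 480 µL, to avoid pipetting tiny volumes. Use only wells that fall within the standards, and check that the dilution-corrected values agree to within about 20%. Also check that the software's dilution factor isn't still set to 10.

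I'd expect something close to twelvefold again. One extra thaw is unlikely to matter much for an antigen ELISA, and it wouldn't erase a difference that large. If the readings are in range and the effect is still missing, check the tube labels and compare each sample's absolute concentration with last week's to see which one moved, then try an untouched aliquot if you have one.

While the tubes are thawed, split them into single-use aliquots, and set the software to flag anything above the top standard so that it can't hand you a plausible number next time.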